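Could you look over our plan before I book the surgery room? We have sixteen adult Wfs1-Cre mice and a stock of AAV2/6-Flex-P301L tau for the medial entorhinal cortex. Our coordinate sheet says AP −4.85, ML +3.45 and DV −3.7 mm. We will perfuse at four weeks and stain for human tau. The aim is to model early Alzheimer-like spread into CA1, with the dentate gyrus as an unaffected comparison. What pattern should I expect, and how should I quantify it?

The usual approach predicts spread from the driver: Wfs1-positive layer II neurons project to CA1, reelin-positive neurons project to the dentate, and so the dentate should be spared. That holds only for dorsal injections. At your DV −3.7 mm, expect dentate tau with weaker CA1 labeling, even with Cre working properly.

1. Change the depth to DV −3.3 mm, keeping AP and ML. Inject 700 nl at about 3 × 10^11 genome copies per ml. At four weeks, expect tau in CA1 stratum lacunosum, CA1 pyramidal cells and the subiculum, with little in the dentate.

2. Before committing the cohort, pilot both depths with a Cre-dependent reporter. Co-stain for Wfs1 and reelin, and see whether axons end in CA1 stratum lacunosum or the dentate molecular layer. Evidence for the depth effect is thin and gives no fixed ratio or sharp boundary. Repeat the pilot if you change age, volume or serotype.

3. Map the center and ventral extent of every tau injection. Have someone classify placement without seeing the hippocampal result, and keep dorsal and ventral animals separate.

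4. Cut serial sagittal sections from about 0.9 to 3.2 mm lateral. In both subfields, count somata with at least twice the human tau signal of negative neurons in the same image, and divide by subfield area.

5. Subtract dentate density from CA1 density for each mouse. Expect a positive value for dorsal placements and, less confidently, a negative one for any that landed ventrally.

6. Confirm transfer. Perfuse a few mice at one week, when tau should be largely entorhinal. Because CA1 also expresses Wfs1, use in situ hybridization to look for transgene RNA there. After dorsal injections, only a small minority of tau-positive CA1 cells should carry it. The dentate lacks Wfs1, so tau in its somata supports transfer.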